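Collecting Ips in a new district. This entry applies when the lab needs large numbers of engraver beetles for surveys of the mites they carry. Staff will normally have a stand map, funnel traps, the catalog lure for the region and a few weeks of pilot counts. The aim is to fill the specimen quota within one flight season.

1. Obtain or measure the district population's pheromone profile before ordering bait. Populations can differ in both compounds and mirror-image forms, and pilot counts from one lure cannot reveal what a better match would catch.
2. Mix candidates to match that profile, even if the signature ingredient drops out. This choice matters most, because a mismatched regional product can reduce catches severalfold.
3. Include the catalog lure and a pair of local blends differing only in that ingredient. The pair separates the effect of omission from other changes.
4. Randomize all baits within about ten blocks, spacing traps at least 15 m apart and keeping host odors constant. This prevents location from favoring one bait.
5. Total catches by species and sex, and count predators, because blends also change what is caught. If a cup is lost, exclude that date throughout its block to keep effort equal.
6. Compare lures with a Poisson mixed model, treating block as random. Check overdispersion, which can exaggerate significance.
7. Divide the quota by the best catch per trap to set trap numbers. Recheck next season, since one local comparison is thin evidence.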